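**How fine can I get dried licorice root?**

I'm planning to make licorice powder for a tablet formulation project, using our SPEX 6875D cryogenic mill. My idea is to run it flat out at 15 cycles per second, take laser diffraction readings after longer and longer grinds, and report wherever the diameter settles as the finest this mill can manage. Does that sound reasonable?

**Best answer:** You could mistake the limit of one setting for the limit of the mill. Dried ginseng in that machine ends up about twice as coarse at 15 cycles per second as at 10, even with extra grinding. Licorice may have a different optimum. Mill equal loads from one batch at 8, 10, 12 and 15 for four 3-minute cycles, at least twice each in mixed order. Switch to the rate with the smallest surface-weighted mean diameter if its advantage exceeds the scatter between repeats, and otherwise keep 15. Then extend the time until size settles.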